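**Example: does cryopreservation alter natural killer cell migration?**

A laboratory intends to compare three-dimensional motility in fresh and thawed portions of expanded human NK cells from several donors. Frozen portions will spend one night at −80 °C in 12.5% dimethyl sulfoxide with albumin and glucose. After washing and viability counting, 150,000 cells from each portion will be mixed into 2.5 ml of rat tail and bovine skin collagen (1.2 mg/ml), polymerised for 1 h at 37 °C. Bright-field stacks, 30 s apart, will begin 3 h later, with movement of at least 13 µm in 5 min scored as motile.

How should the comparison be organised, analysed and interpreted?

Let's draw each donor's culture splitting into two arms and ask what differs besides freezing. One arm waits overnight, so we either image the fresh portion a day earlier or culture it a day longer. With matched feeding and collagen preparation, one day's drift in an established expansion is unlikely to create a large, consistent difference. Dimethyl sulfoxide exposure also differs, but that belongs to the preservation procedure we are testing.

Next we look at the denominator. Dead cells score as non-motile, and some thawed cells will die during the four hours between embedding and imaging, so this error won't cancel. How big is it? If viability at imaging were roughly 90% fresh and 70% thawed, death alone would turn a motile fraction of 30% into about 23%. To mimic a threefold fall, thawed viability would have to reach 30%. Death could therefore explain a modest deficit, but a severalfold one would take extensive losses.

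Could the collagen itself create the difference? Pore size and adhesiveness affect absolute motility, but both arms meet the same soft, permissive matrix. If thawed cells move less through it, something has changed in the cells. Another matrix might alter the size of the effect, which limits extrapolation without invalidating this comparison.

So we run this as a donor-paired experiment, loading equal viable numbers and matching collagen batch, medium, cytokines, washes and time to imaging. We calculate each donor's thawed-versus-fresh difference in motile fraction, and analyse speed and persistence separately among motile cells. We report viability alongside, ideally with a dead-cell stain at the end of imaging. A consistent fall beyond the viability loss means that this freezing protocol impairs migration in collagen about four hours after thawing. If the remaining motile cells keep their speed, we read that as fewer cells migrating, with no general slowing.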